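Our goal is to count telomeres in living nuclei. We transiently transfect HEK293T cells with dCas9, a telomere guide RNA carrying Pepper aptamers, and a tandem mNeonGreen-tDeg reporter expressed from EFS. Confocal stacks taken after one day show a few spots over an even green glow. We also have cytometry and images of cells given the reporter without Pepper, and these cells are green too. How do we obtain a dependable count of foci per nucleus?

Most people would first adjust the spot threshold or subtract the glow. Subtraction leaves the glow's photon noise behind, so faint telomeres remain lost. Consider where that glow comes from.

Let cells make reporter at rate s and degrade unbound reporter at a maximum rate D. When s is well below D, little free protein survives. When s exceeds D, it accumulates at roughly s − D. A telomere has a limited number of Pepper sites, so its signal S levels off while background B keeps rising. Its visibility, roughly S/√(S + B) in photon counts, therefore falls. Very low s also fails because sites go unfilled. The count depends on finding the window between these extremes.

1. Replace EFS with UbC, and test miniCMV alongside it. With circular Pepper, expect about tenfold activation from UbC and somewhat less from miniCMV, against about twofold from EFS.

2. Measure each by cytometry with and without Pepper at the imaging time, keeping aptamer expression comparable.

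3. Calculate activation as mean with Pepper / mean without Pepper, declaring any autofluorescence subtraction, which increases it. Select the largest ratio with a nearly dark control and usable signal.

4. Verify that the tag removes around 90% of fluorescence relative to an untagged reporter with the same promoter, and that MG132 partly reverses this. If a correct construct glows, compare transcripts by qRT-PCR and weaken the promoter.

5. Raise S, if necessary, with a twelve-unit split-GFP reporter under miniCMV.

6. Add an N-terminal nuclear localization signal, which can reveal about half again as many foci. Then count with one fixed threshold checked against cells lacking Pepper.

The capacity limit is inferred, and the promoter ranking has been little tested, so confirm the choice in your own images.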